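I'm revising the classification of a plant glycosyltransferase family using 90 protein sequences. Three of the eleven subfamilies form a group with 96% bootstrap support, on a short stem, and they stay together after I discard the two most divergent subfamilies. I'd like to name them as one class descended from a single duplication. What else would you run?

Test whether those three are merely the least changed. Faster paralogs can attract each other, stranding conservative ones together with excellent support. Setting your topology aside, score each protein's private substitutions in otherwise conserved columns. Also add 100 random sequences, matched in length and average composition, individually to parsimony searches. Drop sequences or groups capturing 5% or more, then rescore, for roughly four rounds, because each removal uncovers subtler divergence. If your trio keeps scoring lowest on both measures, rate alone could explain it. Withhold the name pending corroboration, such as shared intron positions.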